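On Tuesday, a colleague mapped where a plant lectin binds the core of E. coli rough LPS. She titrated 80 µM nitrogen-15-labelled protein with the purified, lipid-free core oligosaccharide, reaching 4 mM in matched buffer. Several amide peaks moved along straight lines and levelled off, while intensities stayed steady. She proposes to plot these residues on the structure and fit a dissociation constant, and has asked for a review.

Her plan is sound. Titrations with intact rough LPS can mislead because lipid A drives aggregation and poor solubility, leaving much less ligand accessible than was added. In that case, one starts with smooth LPS for better dispersal and avoids deriving a Kd from the total concentration. Her ligand, however, is the lipid-free oligosaccharide. It has no acyl chains and dissolves as an ordinary sugar, so its concentration is meaningful and there is no reason to replace it.

She should calculate each combined amide shift as √(ΔδH² + (0.14ΔδN)²), select those exceeding twice the standard deviation, and check that they form a patch on the lectin. Straight trajectories with steady intensities are consistent with simple binding in fast exchange.

She can then fit Δδ = Δδmax × [L]/(Kd + [L]), obtaining free ligand [L] by subtracting bound from total ligand within the fit. The responding residues should share one Kd and leave no systematic residuals. She can report that affinity and the binding region, although shifts alone will not establish the sugar's exact pose.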